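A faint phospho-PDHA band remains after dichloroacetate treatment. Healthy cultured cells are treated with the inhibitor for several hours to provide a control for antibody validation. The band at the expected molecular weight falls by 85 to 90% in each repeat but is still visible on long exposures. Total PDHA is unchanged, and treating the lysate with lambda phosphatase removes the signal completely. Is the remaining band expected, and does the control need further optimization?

Yes, the faint band is expected, and the control needs no further optimization. Dichloroacetate inhibits the PDH kinases incompletely, and the isoforms differ in sensitivity, so a little phosphorylation normally remains. A reproducible 85 to 90% decrease with unchanged total PDHA is a strong result, and complete loss after lambda phosphatase shows that the remaining signal depends on phosphorylation.

Keep the current dose and timing, since pushing harder risks stressing the cells. Quantify phospho-PDHA relative to total PDHA using an exposure where the untreated band isn't saturated. For the validation figure, show the untreated, dichloroacetate and phosphatase lanes together, with the long exposure as supporting data. Freeze single-use aliquots of the treated and untreated lysates as controls for later blots, and go ahead with your experiments.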